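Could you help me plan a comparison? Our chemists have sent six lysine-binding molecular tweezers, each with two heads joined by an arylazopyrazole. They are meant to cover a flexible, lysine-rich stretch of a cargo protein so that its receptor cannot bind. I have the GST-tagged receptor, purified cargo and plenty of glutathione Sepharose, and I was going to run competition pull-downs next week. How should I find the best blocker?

Compare them in solution by fluorescence anisotropy, adding compound before receptor. Such tweezers can stick to glutathione Sepharose, which may deplete them or tether cargo to the beads. A pull-down then favours whichever compound stays off the resin.

Order a Cy5-labelled peptide spanning the motif. Titrate receptor into 50 nM peptide in PBS until it saturates. Repeat with fresh peptide preincubated with each compound at 20 µM, if all dissolve, keeping peptide and compound at those concentrations in the receptor stock. Standardise the timing, and avoid starting from a tight complex, which tweezers may fail to displace. Test E (520 nm irradiation) and Z (365 nm) separately.

Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F and x are total peptide and receptor, and r0 and rmax are the starting and saturated anisotropies.

Choose the largest reproducible ratio of apparent KD to uninhibited KD, treating unresolved compounds as tied. Check for optical artefacts with total intensity and free dye. Confirm by pull-down only where bait-free beads retain neither yellow colour nor extra cargo.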